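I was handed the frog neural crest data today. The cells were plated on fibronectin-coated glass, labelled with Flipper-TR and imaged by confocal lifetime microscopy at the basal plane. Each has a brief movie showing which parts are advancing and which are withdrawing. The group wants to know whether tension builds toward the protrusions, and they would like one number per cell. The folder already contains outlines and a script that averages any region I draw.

My instinct is border minus centre, but even a withdrawing edge would score positive. On glass the outermost 1–2 µm reads high, apparently from including unattached membrane, whose lifetime is about 0.25 ns longer. I need the long decline behind that. I'll bin lifetime every 0.5 µm from the advancing edge, skip the first 2–3 µm, and fit a line out to about 10 µm. Its decline in ns/µm is my number. Since that window is untested here, I'll check that withdrawing edges come out nearly flat over it.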